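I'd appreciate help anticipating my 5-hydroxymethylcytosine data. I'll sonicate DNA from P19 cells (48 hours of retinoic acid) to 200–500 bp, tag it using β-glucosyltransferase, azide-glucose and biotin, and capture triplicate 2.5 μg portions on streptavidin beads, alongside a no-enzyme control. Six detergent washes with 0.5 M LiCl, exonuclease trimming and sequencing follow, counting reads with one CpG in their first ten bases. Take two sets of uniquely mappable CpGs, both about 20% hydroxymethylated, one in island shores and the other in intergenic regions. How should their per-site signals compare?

The glucosyltransferase puts azide-glucose on each accessible 5hmC, and the attached biotin anchors that fragment to streptavidin. The exonuclease then trims until it stalls near a bound tag, so reads begin close to a modified CpG. A site's count thus mainly reflects how many molecules were tagged at that position.

Shore fragments generally contain more CpGs and may carry several biotins, which raises the question of whether they will be captured preferentially. That would require singly tagged fragments to be poorly retained, as can happen with antibody pull-downs. Here, one biotin binds streptavidin essentially irreversibly over the experiment, and detergent washes with 0.5 M LiCl won't remove it. With ordinary bead excess and binding time, extra tags add little. A molecule modified at an isolated intergenic CpG already has the tag it needs, while a shore molecule captured through a neighbouring site mostly gives a read at that neighbour.

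The two sets should therefore give broadly similar per-site signals, both well above the no-enzyme control, with no substantial inflation in shores. Individual sites will scatter with counting noise and local sequence, and closely spaced CpGs can lose some reads to neighbouring stops or your one-CpG rule. Expect largely overlapping distributions across the triplicates. Shores may yield more reads per kilobase because they contain more sites, but a typical 20% hydroxymethylated CpG should look much the same in either setting.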